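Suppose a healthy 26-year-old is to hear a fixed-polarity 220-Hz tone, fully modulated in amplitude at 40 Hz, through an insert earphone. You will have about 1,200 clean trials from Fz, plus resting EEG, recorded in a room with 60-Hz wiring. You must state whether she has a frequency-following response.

**1. Which frequencies should you test, and why?**

Choose 220 and 260 Hz in advance. The sidebands are 220 ± 40 Hz, but 180 Hz is a mains harmonic. Healthy adults occasionally pass at 260 Hz without passing at the carrier, so testing only 220 Hz could miss her. The evidence, though slim, comes from this stimulus. Keep the carrier because it passes more often, and treat the 40-Hz envelope separately.

**2. What makes a peak count?**

Average the waveforms, take the spectrum and subtract resting power. Compare each bin with the mean of the others by permutation, requiring a significant peak within ±2 Hz of a target. Try the full two-target rule on separate, matched silent epochs, and tighten it if it exceeds your intended false-positive rate. Reject peaks that persist with the earphone tube clamped, since leakage also carries sidebands.

**3. What should you report?**

If neither passes, review noise and trial count and write "not detected," which does not show impairment. If either clears the checks, even 260 Hz alone, report a response at that frequency without calling her abnormal.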